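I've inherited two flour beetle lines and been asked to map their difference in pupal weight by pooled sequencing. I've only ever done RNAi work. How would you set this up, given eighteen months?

I'd cross the lines, intercross to about F6, and sequence pools of the heaviest and lightest pupae. Assuming Tribolium castaneum at 30°C, allow five to six weeks per generation.

- In months 1 to 3, weigh about 50 pupae per sex per line to confirm the difference, then start reciprocal single-pair crosses. Freeze and sequence the founders, since the lines may not be inbred.
- Through month 10, maintain two replicate populations with at least 200 parents each generation, chosen regardless of weight. The extra meioses narrow peaks and may expose linked heavy and light alleles that cancel in an F2. Standardise flour, humidity and larval density, which all affect weight.
- At F6, weigh about 1,000 pupae per replicate to 0.01 mg, within a day of pupation. Take the top and bottom 10% within each sex and batch, because females are heavier.
- By month 14, pool equal DNA amounts, sequence each pool to about 100-fold coverage, and compare allele frequencies in windows with QTLseqr.
- Use the remaining months to genotype individuals at peaks found in both replicates and begin RNAi on candidates.

Expect intervals containing many genes. Freeze F2 extremes along the way, as they give you a coarser map if time runs short. Intercrossing doesn't always reveal more loci, so compare the two maps to check. If the lines differ by less than about one standard deviation, consider several generations of replicated divergent selection after a few of unselected intercrossing, which accumulates signal from small effects.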